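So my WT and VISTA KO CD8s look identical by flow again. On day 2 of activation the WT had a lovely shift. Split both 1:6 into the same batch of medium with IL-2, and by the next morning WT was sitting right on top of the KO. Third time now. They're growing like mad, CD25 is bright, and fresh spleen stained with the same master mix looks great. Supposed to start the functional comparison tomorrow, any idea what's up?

The split is my main suspect. Your WT cells have probably really lost surface VISTA, since the spleen control clears the master mix and the cultures are thriving. I'd hold tomorrow's comparison unless the shift returns, as a negative result would be hard to interpret.

There are three causes worth considering:

1. Low density fits best. Activated mouse CD8s can lose surface VISTA overnight below roughly 3 million per mL, and a 1:6 split almost certainly takes them well under that. The fix is to keep them crowded.
2. IL-2-driven division could contribute, but is much less likely, since activated cells can stay positive for a couple of weeks. In that case, assay earlier or reduce IL-2.
3. Blast autofluorescence could be burying a weak signal. Suspect this if the KO has moved up rather than the WT down, and switch to PE or APC.

Today, spin some of both genotypes back to at least 3 million per mL (600,000 in 200 µL per well of a 96-well plate), using half day 2 supernatant if you have any, and restain in the morning. Recovery isn't guaranteed and may take longer than one night.

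On the next activation, divide day 2 cells into four wells with equal IL-2: 3 million per mL and 1:6, each in fresh medium and in their own cell-free supernatant. Stain the next morning against matched KO wells. If both dense wells stay positive, density matters. If both old-medium wells do, it's the medium. If all four drop, try 5 million per mL before blaming time or IL-2, as the threshold is approximate.

If crowding helps, reseed at that density after every wash or split, checking daily for exhausted medium and feeding by partial exchange at constant volume. If old medium helps, retain some. Otherwise, use day 2 cells, which you know are positive.

Plating the functional assay is usually itself a dilution, so keep both genotypes equally dense, or dilute at the last moment and keep the assay short. Include spare wells to stain at the start, the next morning and at readout.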